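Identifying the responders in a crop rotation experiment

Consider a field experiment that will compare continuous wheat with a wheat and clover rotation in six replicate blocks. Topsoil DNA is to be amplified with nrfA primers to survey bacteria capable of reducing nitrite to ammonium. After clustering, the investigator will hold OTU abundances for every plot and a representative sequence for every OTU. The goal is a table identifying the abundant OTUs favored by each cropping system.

The usefulness of this table depends chiefly on the reference database. Under FunGene's plain organismal lineages, many abundant nrfA OTUs that differ between agricultural treatments are assigned only to Bacteria. A clade-labeled database greatly reduces the number left unclassified. Broad treatment trends are similar either way, so the improvement lies in naming.

The procedure has four steps.

1. **Assemble the references.** Obtain nrfA sequences with established clade assignments, together with environmental clones that fall within those clades. Give priority to soil clones, and pad their missing ranks so that all lineages have equal depth.

2. **Label every rank.** Write each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Use the clade assigned to the gene sequence itself, and never deduce it from the source organism's name.

3. **Classify the representatives.** In mothur, run `classify.seqs(fasta=otus.fasta, reference=nrfA.fasta, taxonomy=nrfA_clades.tax, method=wang, cutoff=50)`. The cutoff refers to bootstrap support, not sequence identity. It is a practical setting that has not been shown to be optimal.

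4. **Report what is supported.** List the clade and deepest supported taxon of each responsive OTU. A match to a clade's clones alone is entered as a clade-only call, because it identifies no organism. Expect some entries to remain unclassified.

The source of the improvement is unresolved. One taxon may occur in several gene clades, making plain labels confusing to the classifier, or the clade database may simply hold closer references. The procedure accommodates both explanations.

The evidence comes from abundant, responsive OTUs in one agricultural soil setting, and it does not establish greater accuracy or a benefit for rare OTUs or exact sequence variants. An investigator who wants an error estimate can classify known sequences withheld from the references. For the rotation experiment, build the clade-prefixed database with soil clones at the outset and use it to name the responders.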